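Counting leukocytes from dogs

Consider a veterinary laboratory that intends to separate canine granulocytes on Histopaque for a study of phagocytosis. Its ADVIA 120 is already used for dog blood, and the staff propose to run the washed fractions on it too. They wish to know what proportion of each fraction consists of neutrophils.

In human samples, this separation weakens the neutrophils' peroxidase signal, and the ADVIA 120 reports some as monocytes. Dog cells may behave similarly. For a few animals, compare the automated differential with several hundred cells on a Pappenheim-stained cytospin of the same fraction. Also compare whole-blood differentials with smears, resolving disagreements there first. If both pairs agree closely enough and the neutrophil cloud has not moved, keep the automated differential for that protocol and sample age. If monocytes exceed, and neutrophils fall below, the slide counts beyond counting error only after separation, use the analyser for totals and microscopy for composition.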